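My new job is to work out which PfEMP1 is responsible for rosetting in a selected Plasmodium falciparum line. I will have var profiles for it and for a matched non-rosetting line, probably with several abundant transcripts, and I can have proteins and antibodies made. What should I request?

I would ordinarily pick the transcript seen only in rosetting parasites and confirm by staining, but that can identify the wrong protein. Its antibody can label nearly every mature infected cell while another variant, weakly transcribed in the control line too, mediates rosetting. That is known from just one cultured line, so function must decide mine. I will request NTS-DBLα protein and IgG for every abundant, enriched variant, then compare erythrocyte binding and rosette disruption. I will keep any binder, trusting it most if its antibody also breaks rosettes.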